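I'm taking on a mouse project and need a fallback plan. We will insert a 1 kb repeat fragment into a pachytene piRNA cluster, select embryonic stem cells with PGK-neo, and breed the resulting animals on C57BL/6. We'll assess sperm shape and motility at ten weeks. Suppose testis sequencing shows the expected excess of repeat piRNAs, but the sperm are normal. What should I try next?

Those mice would still carry a strong selection promoter in the middle of the locus making the RNAs. Competing transcription may change how a precursor is made or where it goes, leaving products that register as reads but achieve nothing. If PGK does this, I'd underestimate the repeat's importance, and adding more copies might only reproduce the failure.

In flies, a marker left within a cluster can mask an insert's effect despite overexpression. That is one construct with an untested mechanism, and mouse pachytene clusters are transcribed differently, so I have grounds only for suspicion.

The check is to remove the cassette. I'll have it floxed from the outset, cross to a germline Cre deleter, breed Cre out, and confirm the remaining insert by PCR. Then I'll repeat the sequencing and sperm assays on wild-type, marked and cassette-free males. I also want to raise the RNAs from their native locus. The fly option, Kipferl loss, counts only when replicated sequencing confirms more of the small RNAs in testes of the assayed genotype, and I'll require that of any mouse manipulation too.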